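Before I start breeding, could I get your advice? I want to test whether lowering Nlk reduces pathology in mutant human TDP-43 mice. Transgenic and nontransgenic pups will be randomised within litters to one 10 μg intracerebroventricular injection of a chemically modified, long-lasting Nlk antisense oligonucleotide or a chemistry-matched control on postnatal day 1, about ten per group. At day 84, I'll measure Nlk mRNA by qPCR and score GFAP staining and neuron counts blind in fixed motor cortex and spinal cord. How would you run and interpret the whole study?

Let's draw four groups, crossing genotype with oligonucleotide, balanced for sex and litter. At day 84 we'll freeze cortex and cord samples for qPCR and fix matched regions for histology.

Could the oligonucleotide itself raise GFAP? Its chemistry could, but both arms share that exposure. To mislead us, inflammation would have to differ between sequences and persist twelve weeks after one modest dose. That is unlikely, and our nontransgenic pair should reveal it.

Could knockdown fade as the pups grow? Some dilution is likely, but these chemistries can act for months in nervous tissue, and we measure what remains in each region. Weak terminal knockdown would make a negative result inconclusive.

We can go ahead, first confirming that our line normally survives to day 84 and recording any earlier losses. Control-treated transgenics should show more GFAP and fewer neurons than nontransgenics, establishing what there is to rescue. We then test the genotype-by-treatment interaction, with each mouse as the unit. Lower Nlk, less GFAP and more surviving neurons in treated transgenics, with little histological change in nontransgenics, would support protection. Lower GFAP alone would show reduced astrogliosis, while unchanged pathology despite good knockdown would argue against a large benefit.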